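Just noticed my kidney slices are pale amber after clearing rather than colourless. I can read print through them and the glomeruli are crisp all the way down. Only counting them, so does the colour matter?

No, the colour doesn't matter for counting. A pale amber tint is normal in cleared kidney, especially with solvent methods, and comes mostly from residual haem and other tissue pigments. Readable print and crisp glomeruli at full depth mean the clearing has worked, so go ahead.

The tint absorbs some blue and green light, which would matter mainly if you were comparing intensities. If you count automatically, check the result against a manual count in a small region near the top and another near the bottom. Should the software miss deeper glomeruli, use a local threshold.

Keep the slices dark in full, closed vials and image them reasonably soon, as the colour can deepen with storage. If you report glomeruli per unit volume, remember that clearing changes tissue size, so process all groups alike.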